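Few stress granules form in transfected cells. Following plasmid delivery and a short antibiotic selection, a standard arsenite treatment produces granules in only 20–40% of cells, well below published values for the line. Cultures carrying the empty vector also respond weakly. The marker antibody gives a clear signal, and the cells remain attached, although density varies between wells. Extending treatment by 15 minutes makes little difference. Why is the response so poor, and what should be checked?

Most likely, transfection and selection have left the cells less responsive, since the weak empty vector response argues against your insert. Check these causes in order:

- Residual antibiotic or recent stress may be suppressing assembly. Elongation inhibitors such as blasticidin and hygromycin can hold mRNA on ribosomes, while prior stress induces GADD34, which reverses eIF2α phosphorylation. Allow 48 to 72 hours without antibiotic.
- Uneven density can change arsenite sensitivity. Count and replate after selection to reach 60 to 70% confluence.
- The arsenite may be weak or underdosed. Make a fresh solution and compare 0.25, 0.5 and 1 mM for 45 minutes.

The quickest test is one plate of untransfected, reagent-only, unselected empty vector and selected empty vector cells at matched density, treated with old or fresh arsenite. Include selected cells with and without recovery. If untransfected cells respond well, the first handling step that lowers the response is your culprit. If only fresh arsenite works, replace the stock. If everything responds poorly, test for mycoplasma and thaw an earlier passage.

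Should recovery fail, blot for phosphorylated eIF2α. Weak induction points to signaling, whereas normal induction suggests a block downstream. The practical fallback is an established stable pool, or skipping selection and scoring cells with modest expression of a fluorescent marker.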